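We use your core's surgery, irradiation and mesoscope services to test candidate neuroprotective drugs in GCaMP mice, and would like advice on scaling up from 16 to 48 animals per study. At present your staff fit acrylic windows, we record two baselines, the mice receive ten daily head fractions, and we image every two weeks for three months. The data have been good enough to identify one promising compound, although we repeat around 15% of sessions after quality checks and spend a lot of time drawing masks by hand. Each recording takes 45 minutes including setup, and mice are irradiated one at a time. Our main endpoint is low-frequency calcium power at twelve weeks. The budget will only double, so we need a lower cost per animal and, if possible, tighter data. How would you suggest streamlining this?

Before scaling up, move surgery after irradiation. A course of around 30 Gy can degrade implanted acrylic windows, which can mimic lost calcium power, and neither baselines nor shams control for it. Randomize age-matched mice, then implant all groups one to two weeks after the last fraction, piloting that interval for healing. Check your existing raw images for lost brightness and vessel sharpness, and retest the promising compound in the new order.

This also cuts imaging visits. Drop both baselines and record at weeks 4, 8 and 12. That makes 144 sessions against your present 128. Reanalyze your existing study on this schedule to check group sizes without baselines.

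Next, ask us about irradiating four to six mice together in a shielded jig, with dose verified at each position. Run three staggered cohorts of 16, each containing every treatment, and share vehicle and sham groups across compounds.

Replace hand-drawn masks with one first-session mask per mouse, aligned to the Allen atlas and registered automatically to later sessions. Sort past repeats by cause, and add a one-minute check of focus, illumination, motion and window clarity while the mouse is still mounted. A second holder lets you prepare the next animal during recording.

For tighter data, fix the time of day, monitor arousal and correct for hemodynamics, since all three affect low-frequency power. Analyze log power at week 12 with cohort as a blocking factor.

You need to save a third per animal, and surgery costs will barely fall, so get this plan quoted first. If it runs over, drop week 8. Spend any surplus on a second week 12 recording.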